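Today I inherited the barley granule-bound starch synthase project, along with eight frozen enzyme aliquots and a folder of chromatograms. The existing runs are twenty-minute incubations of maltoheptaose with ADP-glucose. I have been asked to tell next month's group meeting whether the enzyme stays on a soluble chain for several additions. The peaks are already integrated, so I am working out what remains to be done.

My first instinct is a Poisson fit, but that assumes all lengths react alike. This enzyme is about three times faster on eight glucoses than on seven, so recapture could pass for retention. Going shorter and quenching early would also mislead me, because processivity seems to begin only around eight.

I need both sides of that boundary. I'll run maltooctaose and maltotriose at 5 mM with 7.5 mM donor, sampling from a few percent conversion and stopping at depletion to avoid reversal. The maltotriose run must last long enough to reveal any pileup at seven.

I also need a fair baseline. I'll measure each length's relative rate k below saturation, then integrate dc(n)/dt = k(n−1)c(n−1) − k(n)c(n) for the molar concentrations. Beyond my longest acceptor, I'll try constant k first and then vary it.

At matched glucose incorporation, does either run grow a tail the model cannot explain? Does maltooctaose's multiple-addition fraction extrapolate above zero at zero conversion? Those answers go on my slide, length by length, with a note that product profiles only imply retention.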